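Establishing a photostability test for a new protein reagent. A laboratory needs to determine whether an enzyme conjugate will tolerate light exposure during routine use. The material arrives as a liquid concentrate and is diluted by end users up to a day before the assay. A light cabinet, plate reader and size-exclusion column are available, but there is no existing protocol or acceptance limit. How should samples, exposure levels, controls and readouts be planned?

I would test realistic use, with one harsher exposure to show that the assays detect damage.

1. Prepare triplicates of concentrate and working dilution in their intended containers. The dilution is probably more vulnerable because its stabilisers are diluted too.
2. Pair every exposure with a foil-wrapped control in the cabinet, and keep a refrigerated reference. Monitor temperature, since lamps warm samples.
3. Measure light at the bench and in the cabinet. At about 1,000 lux, expose the dilution for 0, 2, 8, 24 and 48 hours, and the concentrate for its expected cumulative bench time. Include near-UV if daylight is likely.
4. Stress a separate set towards the ICH Q1B levels of 1.2 million lux hours and 200 Wh/m² near-UV. Failure here does not rule out routine use.
5. Measure enzyme initial rate and full assay performance, including background, since binding can fail independently. Use size exclusion for aggregates and fragments in the concentrate, as the dilution may be undetectable.

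Set limits beforehand. Retaining 90% of dark control activity at twice the expected exposure, with under two percentage points of extra aggregate, is a reasonable start if assay precision supports it. Stagger exposures to finish together and read them on one plate.

If the dilution fails, retest in amber tubes and specify light protection.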